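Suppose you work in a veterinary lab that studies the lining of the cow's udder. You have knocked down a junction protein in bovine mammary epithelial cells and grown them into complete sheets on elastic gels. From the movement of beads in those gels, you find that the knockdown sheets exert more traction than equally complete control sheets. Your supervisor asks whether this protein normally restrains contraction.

Repeat the comparison with both groups at about 80% coverage and at full closure, side by side and equally aged. Why? Normal cells can shed almost two thirds of their traction as a sheet closes. A knockdown that never changes could therefore look weaker before closure and stronger after it, however carefully you matched coverage. Take the log ratio of knockdown to control in each state, and estimate the difference across independent experiments. Then plot absolute tractions to see whose changed. We know little about how widely this happens, so let that plot decide.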